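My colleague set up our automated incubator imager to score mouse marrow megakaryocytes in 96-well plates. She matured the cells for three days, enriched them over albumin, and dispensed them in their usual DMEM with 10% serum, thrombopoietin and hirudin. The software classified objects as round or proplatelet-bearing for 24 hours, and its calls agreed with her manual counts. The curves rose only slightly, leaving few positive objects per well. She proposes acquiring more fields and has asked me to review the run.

More fields would improve precision, but they would not make more cells respond. I would first change what goes into the dispensing reservoir. The serum that supported maturation also encourages continued cycling, while proplatelet extension is nearly confined to G1. Without serum, mature cells seem to pause in that phase, and a larger share extend during the first day. This applies however the images are scored.

For the next plate, she should still grow the marrow for three to four days with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin in DMEM, because the cells need those cycles to become polyploid. After the gradient, she should wash them carefully without serum, take them up immediately in warm, serum-free DMEM, and dispense them. She can drop hirudin here, even though her marrow cells usually depend on it in serum. Hourly scans for 24 hours will then give the percentage as 100 × positive megakaryocytes / (positive + remaining megakaryocytes).

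I would keep half the plate in the old medium and repeat that layout with at least three independent harvests. The method has one laboratory behind it and a mixed record in others, so she needs her own estimate of the benefit. Both halves should receive equal thrombopoietin, and unused wells can test whether it or hirudin adds anything.

She should export raw object counts and include a viability stain, since disappearing round cells would lift the curve artificially. The classifier also needs rechecking against beaded, tubulin-stained extensions, because starved cells carry more tips of smaller size.

A companion plate can be fixed at three hours to look for increased cyclin D1 and at four to look for more centrosome clustering by pericentrin staining. Persistent Ki67 should not worry her. If she later screens for stimulants, she should keep serum wells, as starvation could hide a hit.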